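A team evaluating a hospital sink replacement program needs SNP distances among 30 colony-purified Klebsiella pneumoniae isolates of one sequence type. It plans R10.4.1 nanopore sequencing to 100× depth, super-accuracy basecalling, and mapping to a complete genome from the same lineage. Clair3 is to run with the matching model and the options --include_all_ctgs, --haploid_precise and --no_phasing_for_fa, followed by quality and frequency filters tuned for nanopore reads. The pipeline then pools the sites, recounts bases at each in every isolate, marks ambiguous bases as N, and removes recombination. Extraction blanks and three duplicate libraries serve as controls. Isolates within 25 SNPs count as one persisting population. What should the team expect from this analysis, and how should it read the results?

A useful first question is which step can discard a real difference that no later step can restore. Recounting visits only sites reported in at least one isolate, and --haploid_precise drops calls that Clair3 considers heterozygous. A SNP dropped in every carrier is therefore never examined.

For purified colonies that would seem harmless, and nothing in the design predicts otherwise. It took experimental testing to show that Clair3 can label real SNPs heterozygous despite good depth, quality and allele frequency. The evidence covers few lineages and one software version, but the team should expect that distances may be too small, even when duplicates agree perfectly.

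The team should also call the same alignments with BCFtools and compare the actual sites, which would reveal such losses. Filtered candidates from both callers should enter the recount, with a clear majority required on both strands. Until then, a pair under 25 SNPs is only provisional evidence of persistence, since missing differences could make the sink replacement look less effective than it was.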